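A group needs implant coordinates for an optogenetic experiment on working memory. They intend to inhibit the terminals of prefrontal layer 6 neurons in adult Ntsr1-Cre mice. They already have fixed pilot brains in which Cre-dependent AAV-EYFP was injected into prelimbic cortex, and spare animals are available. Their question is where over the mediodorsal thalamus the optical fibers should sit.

Confirm the founder line, counterstain the layers, and image both nucleus accumbens and thalamus before choosing coordinates.

The reason follows from how an axon becomes fluorescent. Its neuron must take up virus and express Cre. The injection determines the first condition, and the transgene determines the second. Transgene activity can vary between cortical areas, so layer 6 specificity in motor cortex need not carry over to prelimbic cortex. Because layers have different targets, a change of layer moves the terminals, possibly far from the fiber.

Prefrontal results are indeed mixed across labs. GN220 can label relatively few layer 5a cells with dense accumbens axons and no layer 6 cells. A line listed as GN209 can label mainly layer 6 corticothalamic cells with scattered layer 5 cells. The evidence is limited and the founder's role untested, so each link needs checking locally.

1. To test the reagents, inject the same virus into primary motor cortex of separate mice. Ordinary layer 6 labeling argues against a fault.
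2. To place the somata, stain calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a separates the calbindin and Ctip2 bands. Parvalbumin-poor layer 2/3 identifies prelimbic cortex.
3. To interpret missing axons, immunostain EYFP and count labeled cells. Faint or sparse labeling can hide a projection.
4. To find terminals, survey the whole brain every 300 micrometers. Outline accumbens with calbindin and the ventral tegmental area with tyrosine hydroxylase.
5. To compare targets, calculate density = axon length / imaged volume. Take ratios within animals, since density depends on how many cells were labeled.
6. To verify the target, trace retrogradely from it, because layer markers overlap between projection classes.

If layer 6 cells and thalamic axons dominate, implant above that terminal field. Otherwise, consider validating FoxP2-Cre, which favors layer 6 but includes some layer 5 cells and also reaches the ventral tegmental area.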